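A hasty reader, seeing the drug candidate CLR01 barely outperform its inactive relative CLR03, might dismiss its action as nonspecific. Yet in fibroblasts kept without serum, high doses of CLR03 reduce viability, for unknown reasons. Any signal that needs healthy cells then drops in the control too, and real inhibition looks feeble.

The difficulty reaches beyond drugs. Whenever a reference moves in the same direction as the treatment, part of the effect vanishes in the comparison.

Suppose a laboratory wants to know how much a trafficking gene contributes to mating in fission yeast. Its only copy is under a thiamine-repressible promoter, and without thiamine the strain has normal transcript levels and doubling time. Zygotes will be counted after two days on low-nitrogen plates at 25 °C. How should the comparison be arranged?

The handiest reference is the same strain without thiamine. Like CLR03, however, it is only assumed to be harmlessly altered. If losing native regulation already hampers mating, thiamine will reveal just the remaining defect, and an important gene will look minor. A drug control can be diluted until it is tolerated, but a promoter swap cannot, so other strains are needed.

Promoter replacement can produce a partial mutant even when transcript and growth are normal. Whether it has done so here is only a suspicion, which mating itself must settle. Make an "add-back" by inserting the gene, with its own promoter and terminator, into the engineered strain. Count zygotes in that strain, the engineered strain and wild type, each with and without thiamine. If the unrepressed strain mates poorly and the add-back recovers, measure the gene's contribution from wild type, correcting for anything thiamine does to wild type itself.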